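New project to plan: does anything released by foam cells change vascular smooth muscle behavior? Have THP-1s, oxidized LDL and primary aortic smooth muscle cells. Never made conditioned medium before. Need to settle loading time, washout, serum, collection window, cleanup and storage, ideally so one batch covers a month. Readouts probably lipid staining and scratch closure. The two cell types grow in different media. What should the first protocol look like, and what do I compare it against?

I'll start with a 24-hour, serum-free collection in smooth muscle basal medium, so the recipients never see RPMI.

1. Differentiate THP-1s at about 100,000 cells/cm² with 100 nM PMA for 48 hours, then rest them for 24 hours without it.
2. Load with 50 µg/mL oxidized LDL for 48 hours in RPMI with 1% serum, confirming foam cells by Oil Red O.
3. Wash three times, leave for two hours in fresh medium, and discard that.
4. Collect for 24 hours in basal medium with 0.1% fatty-acid-free BSA, then check viability and cell number.
5. Spin at 300 g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Work sterile and skip filters and harder spins, which can remove large vesicles or released droplets.
6. Pool and freeze single-use aliquots at −80 °C. Twelve wells weekly at 0.5 mL each need 24 mL for the month, so I'll make 35 mL per condition. Freezing can damage large lipid carriers, and I don't know whether they matter here, so I'll first compare fresh and thawed medium in a pilot. If thawed is weaker, I'll collect fresh for each experiment.
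7. Apply 1:1 with fresh medium, at 0.5% final serum, to cells starved overnight. Read scratches at 0, 12 and 24 hours, and lipid at 48.

My key comparison is medium from unloaded macrophages. I also need unconditioned medium and medium from cell-free wells given identical loading and washes, to catch oxidized LDL carryover. PDGF-BB at 20 ng/mL and direct oxidized LDL are my positive controls.

If closure changes, EdU will show whether proliferation contributes. Any effect needs confirming with three independent batches.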